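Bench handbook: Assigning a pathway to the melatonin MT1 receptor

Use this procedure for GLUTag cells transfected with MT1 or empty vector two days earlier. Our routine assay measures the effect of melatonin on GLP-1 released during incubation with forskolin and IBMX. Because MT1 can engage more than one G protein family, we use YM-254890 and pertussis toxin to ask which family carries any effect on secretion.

1. For the YM-254890 (YM) plates, stimulate with 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. This is the essential change. YM spares PMA-evoked release but cuts the routine forskolin/IBMX response even at 100 nM, which could hide a rescue.
2. Pretreat for 15–30 minutes, titrating YM from around 100 nM against agonist-evoked calcium. A negative result means little without verified blockade.
3. Give both transfections buffer, PMA, or PMA plus melatonin, each with and without YM. This lets you confirm first that the stimulus is spared.
4. Look for a melatonin effect in vehicle wells, since inhibition can be small under PMA. If it is missing, try the less validated 50 mM KCl.
5. Express melatonin's effect as 100 × (PMA with melatonin / PMA without melatonin − 1) within each pretreatment, to isolate the receptor's contribution. Reproducible weakening under YM implicates Gq.
6. Keep forskolin/IBMX for the pertussis toxin plates (100 ng/mL overnight), because the toxin preserves that response. Include 1 µM somatostatin to verify Gi/o blockade.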